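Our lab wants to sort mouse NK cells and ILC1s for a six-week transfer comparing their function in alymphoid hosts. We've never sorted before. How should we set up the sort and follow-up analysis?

Sort both populations from liver, where ILC1s are plentiful, and transfer them separately into Rag2/Il2rg double knockouts. Book a practice sort with your core first, since ILC1 yield will limit group size.

1. Pool perfused livers from CD45.1 B6 donors, expecting a few tens of thousands of ILC1s each. Mash through a 70 µm strainer, enrich on 40/70% Percoll and block Fc receptors.
2. Gate live, single CD45+ NK1.1+ NKp46+ cells lacking CD3, TCRβ and CD19. Collect CD49a+ CD49b− ILC1s and CD49a− CD49b+ NK cells. Bring single-stain and FMO controls.
3. Use a 100 µm nozzle and purity mode, collecting into cold medium with 20% serum in precoated tubes. Rerun an aliquot, aiming above 95% purity, because contaminants can expand.
4. Inject equal numbers intravenously, around 20,000 to 50,000, into five or six sex-matched hosts per group, plus PBS controls.
5. At six weeks, count donor cells in liver and spleen. Recheck identity with Eomes, CD200R, CD49a and CD49b, since phenotypes can drift.
6. Measure IFN-γ, TNF and CD107a after four to five hours with IL-12 plus IL-18 (10 ng/ml each) or PMA/ionomycin, including monensin and unstimulated controls.

If yields are tight, co-transfer congenically distinct populations, which saves hosts but prevents attributing protection to either. For killing assays, splenic NK cells make a plentiful positive control.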